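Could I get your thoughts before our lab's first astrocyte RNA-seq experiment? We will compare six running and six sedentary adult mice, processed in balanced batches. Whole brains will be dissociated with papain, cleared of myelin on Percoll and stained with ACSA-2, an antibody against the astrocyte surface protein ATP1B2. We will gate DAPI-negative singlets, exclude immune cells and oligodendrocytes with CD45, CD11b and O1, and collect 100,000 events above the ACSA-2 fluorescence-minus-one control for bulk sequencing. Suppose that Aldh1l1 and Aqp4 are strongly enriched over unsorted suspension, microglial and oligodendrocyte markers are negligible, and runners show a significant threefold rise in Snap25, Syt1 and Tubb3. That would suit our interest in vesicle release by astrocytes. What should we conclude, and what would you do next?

Let's start with what that result would take for granted, which is that everything above the ACSA-2 control is an astrocyte. Enrichment of Aldh1l1 and Aqp4 shows that many events are, but it would look much the same if a tenth were something else. Your exclusion antibodies remove no neurons, and Snap25, Syt1 and Tubb3 are all abundant neuronal transcripts. Tubb3 bothers me most, because an astrocyte increasing vesicle release has no obvious need for neuronal tubulin.

So how might neurons get in? Ordinary doublets should mostly fail the singlet gate. Free RNA and attached synaptic fragments remain possible, although negligible oligodendrocyte signal argues somewhat against indiscriminate carryover. Could the antibody actually be selecting neurons? As background knowledge, ATP1B2 is also expressed by some neurons, notably cerebellar granule cells. You are using whole brain, where these are enormously numerous, and small, compact cells are good candidates to survive dissociation. A fluorescence-minus-one threshold would admit them even if they stained only dimly.

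Would that give a significant difference despite balanced batches? It could, since balancing does nothing about an effect of running on cell recovery or staining. A shift from one to three percent of the RNA coming from neurons would triple these transcripts while barely touching astrocyte markers. I can't say that running causes such a shift, but it asks less of biology than astrocytes inducing three neuronal genes together.

The two accounts also predict different things. Granule cells would bring Gabra6 and Neurod1 along, tracking Snap25 from mouse to mouse, whereas true induction should persist in clean astrocytes without those identity genes.

I would therefore conclude only that the runners' sorted fraction contains more neuronal RNA, and I think contamination is much the likelier cause, with granule cells my leading suspect. Before using the twelve mice, sort dim and bright ACSA-2 events from one spare brain, with cerebellum processed separately, and measure Gabra6, Snap25 and Aqp4 by qPCR. If the neuronal signal follows the cerebellar or dim fraction, exclude that fraction and run the comparison.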